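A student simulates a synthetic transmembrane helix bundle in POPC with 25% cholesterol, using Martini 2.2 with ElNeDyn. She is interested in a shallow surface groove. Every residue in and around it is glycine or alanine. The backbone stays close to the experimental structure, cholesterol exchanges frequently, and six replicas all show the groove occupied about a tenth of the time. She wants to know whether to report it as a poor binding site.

**Question 1. When can a stable backbone and agreeing replicas conceal a distorted groove in this model?**

They can do so when a bulky side chain that belongs against the core rotates into the membrane. The network ties only backbone beads together, so every replica may share the altered surface. Such residues should be compared with the atomistic structure, and those that flip artificially should be restrained throughout production.

**Question 2. Could that explain her low occupancy?**

It could not, because only glycine and alanine line or border the groove. Martini 2.2 represents each with a single backbone bead, leaving no separate side-chain bead to swing outward. Her backbone comparison already covers the groove's shape, and there is nothing further to restrain.

**Question 3. What should she report?**

She should calculate occupied frames divided by total frames after equilibration for each replica, then give the mean, standard error, contact cutoff and cholesterol content. With an intact groove and frequent exchange, the ordinary reading stands: this site binds cholesterol poorly in her model.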